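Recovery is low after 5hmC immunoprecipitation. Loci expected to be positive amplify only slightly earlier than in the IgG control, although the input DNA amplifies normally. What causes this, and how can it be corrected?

The likeliest cause is incomplete denaturation, because most 5hmC antibodies prefer single-stranded DNA. Work through these in order:

- Heat 200 to 500 bp fragments at 95 °C for ten minutes, plunge into ice water and keep cold.
- The antibody may be weak or limiting. Try a fresh aliquot at 1 to 2 µg per µg DNA, overnight at 4 °C.
- Complexes may be lost during capture or elution. Use protein G for rat or mouse IgG1, wash at about 140 mM NaCl and elute with proteinase K.

Include 5hmC and unmodified spike-ins next time. Poor 5hmC recovery confirms a technical fault, while high unmodified or IgG recovery calls for bead blocking and extra washes. Good spike-in enrichment suggests your loci carry little 5hmC, as is common in cultured cells, so try chemical capture (hMe-Seal).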